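Read hastily, a blank lectin blot says that every sugar chain on an engineered plant protein has received its fucose. The lectin, a probe for the sugar GalNAc, does stop binding once fucose is added nearby. However, it also ignores chains with no GalNAc, and these get scored as successes. Whenever a test responds alike to wanted and unwanted forms, it exaggerates the wanted one.

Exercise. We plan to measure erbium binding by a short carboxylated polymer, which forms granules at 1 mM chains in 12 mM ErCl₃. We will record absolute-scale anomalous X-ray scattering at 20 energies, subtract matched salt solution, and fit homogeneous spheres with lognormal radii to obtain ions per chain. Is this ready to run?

Solution. Resonant scattering responds alike to coordinated erbium and to erbium salt lodged in a granule. The former matches the finished sugar chains, and the latter the false successes. Subtraction removes only the bulk salt level, so any enrichment would flatter the polymer's capacity.

The analysis needs amending. In peptide aggregates, crediting all metal to the binder can give a roughly tenfold overestimate, probably through accumulated salt. Whether this polymer does likewise must be checked. Add a polymer-free ErCl₃ phase beside the polymer–erbium complex and water, and read ions per chain from the complex alone. Because the phases share one form factor, also analyse washed pellets for erbium and polymer. If salt matters, their ratio should fall well below the homogeneous estimate.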